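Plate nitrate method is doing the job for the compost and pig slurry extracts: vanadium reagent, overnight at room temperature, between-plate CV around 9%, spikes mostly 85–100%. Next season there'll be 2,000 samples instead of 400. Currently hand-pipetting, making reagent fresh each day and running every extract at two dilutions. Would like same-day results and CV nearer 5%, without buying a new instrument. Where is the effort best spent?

Put the effort into pipetting and a controlled warm incubation. The first is your likeliest route to 5%, and the second gets you same-day results.

Start by running one pooled extract in eight wells on three plates, on each of three days. Scatter within plates points to pipetting or mixing, while shifts between plates or days point to standards, reagent or incubation.

Store extracts in 96-position deep-well blocks and transfer with a multichannel, borrowing one if necessary. Reverse pipette, keep transfers at 20 µL or more, and mix thoroughly. Give every plate its own standards in extractant, plus triplicates of a control extract from frozen aliquots.

For speed, try sealed plates at 45 °C for 60–90 minutes in an existing oven or incubator, unstacked on a prewarmed metal block to limit edge effects. Run a time course on standards and both extract types, and choose a time when all have levelled off. Much hotter incubation risks colour loss and evaporation. If heating is uneven, try 37 °C for three to four hours. Cool for a fixed ten minutes, unseal and read at 540 nm.

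Stop making reagent daily. Prepare a large batch and freeze single-day portions at −20 °C in nearly full tubes, protected from light. It keeps for months, and a falling calibration slope will warn you of oxidation.

Use last season's results to choose one dilution per material, and rerun only those out of range. That nearly halves the work. Favour the greater dilution where sensitivity allows, since your recoveries suggest mild suppression. Keep a second dilution and a spike on about one sample in twenty, and give dark extracts a blank without NED. Pig slurry can be rich in copper, which suppresses the vanadium assay above roughly 2 µM, so if low recoveries persist, check copper in a few of those extracts and dilute accordingly.

Before switching, compare about 30 varied extracts by both procedures, including any rich in nitrite, which also contributes to the signal. If warming worsens precision, keep overnight incubation for routine batches and heat only the urgent ones. The other changes will still save most of the labour.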